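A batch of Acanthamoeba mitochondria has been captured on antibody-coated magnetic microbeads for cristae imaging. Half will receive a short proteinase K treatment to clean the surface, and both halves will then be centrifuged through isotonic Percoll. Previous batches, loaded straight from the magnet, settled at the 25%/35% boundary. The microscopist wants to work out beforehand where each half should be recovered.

A particle sinks until it meets a layer denser than itself. Layers of 25%, 35% and 50% Percoll in this medium start near 1.07, 1.08 and 1.10 g/mL, so the earlier particles lay roughly between 1.07 and 1.08.

Each particle, however, includes whatever adheres to the mitochondrion. If attached membranes occupy a fraction f of its volume, then:

particle density = (1 − f) × mitochondrial density + f × attached membrane density.

Counting only digested protein predicts no movement, and counting lost beads predicts a rise. But untreated mitochondria reach the same interface with or without beads, and both predictions omit f. When proteolysis detaches light membranes, f falls and density rises. About 0.01 g/mL is enough to cross the middle layer. The treated half should therefore be sought at 35%/50%, and the other at 25%/35%.

The procedure follows from this.

1. Sinking particles need a floor. Combine equal volumes of stock Percoll and double-strength buffer for 50% in 0.28 M sucrose, dilute portions isotonically, and stack 2 mL of 50%, 2 mL of 35% and 4 mL of 25%.
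2. Only external proteins should be cut. Wash out inhibitors, split the batch, and digest one half for 10 minutes at room temperature, titrating to leave intermembrane-space proteins protected.
3. Cutting must then stop. Chill, bring to 0.5 mM PMSF, add two volumes of cold inhibitor-containing buffer, pellet for 6 minutes at 12,000 g, and resuspend gently.
4. The halves must be comparable. Spin them together for 60 minutes at about 42,000 g and 4 °C in a swinging-bucket rotor.
5. Light debris lies above, so remove about 2 mL per interface by side puncture. Wash each separately with 12 mL of isotonic buffer at 15,000 g for 10 minutes.
6. Density cannot establish quality, so assay mitochondrial and contaminant markers and inspect both membranes by electron microscopy.

The buoyancy model is an inference, and the shift is documented for only one strain. Let your two tubes settle the choice.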